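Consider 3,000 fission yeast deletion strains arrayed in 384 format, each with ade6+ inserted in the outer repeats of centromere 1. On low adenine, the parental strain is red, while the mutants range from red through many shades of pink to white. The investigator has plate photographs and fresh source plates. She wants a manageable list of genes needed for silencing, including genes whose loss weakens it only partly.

Shortlist by growth on medium without adenine, keeping the two strongest of four classes regardless of colour. This rule follows from how the signals are produced.

When ade6+ is silent, adenine synthesis stalls and an intermediate accumulates, giving rise to red pigment. When silencing fails completely, the pathway runs, so cells both turn white and grow without adenine. Either readout should therefore find strong defects.

A partial failure gives pink colonies and moderate growth. However, a deletion that merely reduces pigment could also give pink colonies, without enabling cells to make adenine. Because silencing genes are rare, even a small share of such deletions would swamp the pink class. This explanation is untested, but it fits the roughly fourfold greater richness in known silencing genes of intermediate growth over intermediate colour. Reserving places for pink strains thus dilutes the list, while requiring a colour change risks discarding good candidates.

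To measure growth, adenine must be the only missing nutrient. Pin quadruplicates on PMG with all other required supplements, and use a plate with adenine to flag sickness. The scale needs anchors, so include wild type, mild sir2Δ and strong clr4Δ. Incubate at 32°C for about five days, adjusting until sir2Δ separates from wild type. Assign 1 to strong growth, 2 to intermediate growth, 3 to growth slightly above wild type and 4 to wild-type growth. Keep all the 1s and 2s.

The cutoff has limited support, so calculate known silencing genes divided by total strains for each class of each readout. Extend the list until known genes stop appearing, checking that mild ones are included.

Finally, growth reports only on the inserted gene. Verify deletions by PCR in hits and missed known genes, and seek at least a twofold rise in native centromeric RNA by RT-qPCR. Retest negatives with ura4+ at the same site to expose adenine-specific effects. Very weak defects can still be missed.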